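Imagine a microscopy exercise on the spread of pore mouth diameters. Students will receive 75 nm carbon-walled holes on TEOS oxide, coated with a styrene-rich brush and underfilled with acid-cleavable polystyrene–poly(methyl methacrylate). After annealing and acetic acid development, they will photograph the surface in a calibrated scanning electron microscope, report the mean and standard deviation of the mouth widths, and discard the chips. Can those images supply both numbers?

Start from how the image forms. Secondary electrons escape readily at a pore's rim and poorly from its depths, so the picture outlines the mouth. For a round opening of area A, the diameter is therefore d = 2√(A/π).

Depth never enters this expression. These particular holes do hide a polymer plug tens of nanometers thick, and anyone etching through them must cross-section it and time an oxygen etch accordingly. The students, however, need only the surface outline, whatever lies beneath it. They should calculate d for each pore and report the mean and standard deviation directly.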